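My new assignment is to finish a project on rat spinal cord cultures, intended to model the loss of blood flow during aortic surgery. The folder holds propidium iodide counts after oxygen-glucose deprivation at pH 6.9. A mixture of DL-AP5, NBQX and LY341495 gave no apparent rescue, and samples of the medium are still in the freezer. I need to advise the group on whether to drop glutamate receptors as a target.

Before dropping anything, I have to ask whether the treatment opened another route to death. Spinal neurons express the acid-sensing channel ASIC1a, and pH 6.9 is where potentiation matters.

I see two possible routes. The L half of DL-AP5 enhances ASIC1a directly. Separately, even a cocktail made with D-AP5 can raise extracellular glutamate severalfold during deprivation, and glutamate enhances ASIC1a while its usual receptors are blocked. I will therefore start by measuring glutamate in the frozen medium.

Then I will remake the mixture with 50 µM D-AP5, 10 µM NBQX and 10 µM LY341495. Vehicle, D-AP5 alone and the full mixture will each be tested with and without 100 ng/mL psalmotoxin-1, all within 0.02 pH units. If the antagonists help only once ASIC1a is inhibited, I have reason to keep the target.

The evidence is narrow and comes from mouse neurons and transfected cells. I should patch our rat cells to check both the potentiation and their sensitivity to psalmotoxin-1, which does not block every ASIC subunit combination. Meanwhile, I will report only that this mixture failed.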